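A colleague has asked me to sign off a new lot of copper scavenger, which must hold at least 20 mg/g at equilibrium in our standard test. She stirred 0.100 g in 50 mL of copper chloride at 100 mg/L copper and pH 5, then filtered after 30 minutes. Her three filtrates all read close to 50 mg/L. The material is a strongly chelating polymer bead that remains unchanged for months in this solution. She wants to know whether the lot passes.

I am being asked to use an early reading as a lower bound, so I should consider when that fails. It fails if the sorbent transforms and surrenders metal it had already captured. ZIF-8 can behave that way with copper, though experience varies between labs, and anyone testing it should follow the concentration for a day to find out.

These beads stay unchanged in the test solution and bind copper strongly, so that cause of release is absent. I can expect uptake to rise toward equilibrium in the ordinary way. My confidence rests on their stability and binding, since agreement among the filtrates only tells me about precision.

Uptake is the concentration drop times the volume, divided by the starting mass. That gives (100 − 50) mg/L × 0.050 L/0.100 g, or about 25 mg/g. This comfortably clears the requirement, and longer contact should leave it the same or higher.

I'll record "about 25 mg/g at 30 minutes", note the test conditions, and pass the lot.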